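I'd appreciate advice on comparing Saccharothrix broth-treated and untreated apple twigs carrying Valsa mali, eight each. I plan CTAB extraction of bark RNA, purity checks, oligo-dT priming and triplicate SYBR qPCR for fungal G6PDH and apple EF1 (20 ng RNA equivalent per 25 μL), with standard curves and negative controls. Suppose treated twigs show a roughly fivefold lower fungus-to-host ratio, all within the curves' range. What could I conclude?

A false fivefold difference would have to arise somewhere that standard curves and negative controls cannot see. One candidate is the excess of apple cDNA, which might hinder amplification of a scarce fungal target in a way that clean standards would miss. However, 20 ng of RNA equivalent in 25 μL is an ordinary load, and the targets are amplified in separate SYBR wells, so they do not compete for reagents. The background would have to delay the fungal signal by about 2.3 cycles more in treated samples, despite similar input in both groups and readings within the calibrated range. That is unlikely.

Further back lies the assumption that transcripts track biomass. The broth could alter G6PDH expression per fungal cell, but explaining the entire result would require a sustained fivefold fall in a housekeeping transcript with no reduction in living fungus. A modest shift is more plausible, and a general collapse in fungal transcription would itself indicate suppression.

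Earlier still is the bark sample. Dead canker tissue loses apple RNA, so heavier disease can raise the ratio by shrinking its denominator as well as by adding fungus. This could enlarge the difference, but only if untreated twigs were already more diseased. With bark taken from the same area relative to the infection site, it affects the exact magnitude more than the direction.

The reasonable conclusion is that broth treatment reduced active Valsa mali colonisation of the sampled bark, with the fungal marker about 80% lower relative to the host marker. This is a relative estimate of living fungal burden at the time of sampling. It does not establish eradication, or whether the broth acted directly on the fungus or through host defences.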